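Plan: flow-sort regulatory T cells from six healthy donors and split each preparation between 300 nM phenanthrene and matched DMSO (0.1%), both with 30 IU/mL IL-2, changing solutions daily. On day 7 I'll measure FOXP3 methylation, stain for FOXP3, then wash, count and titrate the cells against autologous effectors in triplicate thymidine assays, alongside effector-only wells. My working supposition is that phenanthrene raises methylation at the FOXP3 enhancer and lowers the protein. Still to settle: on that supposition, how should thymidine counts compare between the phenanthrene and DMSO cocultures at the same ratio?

Thymidine incorporation reports DNA synthesis in the whole well, mostly by the stimulated effectors. Methylation of the FOXP3 enhancer destabilises expression, and lower FOXP3 weakens the suppressive programme. On the supposition given, each phenanthrene-treated cell should therefore restrain effectors less well.

One concern is that regulatory cells losing FOXP3 may also lose their anergy and incorporate thymidine themselves. This would push counts in the same direction, so it could exaggerate the apparent loss of suppression but would not reverse the comparison. It should be modest where effectors outnumber them, and stimulated wells of regulatory cells alone would measure it.

Another is that carried-over phenanthrene might inhibit the effectors and mask the rise. Washing a culture exposed to only 300 nM should leave far too little for that. Unequal survival over the week could also alter the effective ratio, but recounting before titration handles this, provided live cells are counted.

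The phenanthrene cocultures should give higher thymidine counts than the DMSO cocultures at the same ratio, moving towards the effector-only value. The gap should be clearest at ratios where DMSO-treated cells suppress substantially, and should narrow as regulatory cells are diluted out. Expressed as percentage suppression against each donor's effector-only wells, the phenanthrene curve should lie lower, with more regulatory cells needed for the same inhibition.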